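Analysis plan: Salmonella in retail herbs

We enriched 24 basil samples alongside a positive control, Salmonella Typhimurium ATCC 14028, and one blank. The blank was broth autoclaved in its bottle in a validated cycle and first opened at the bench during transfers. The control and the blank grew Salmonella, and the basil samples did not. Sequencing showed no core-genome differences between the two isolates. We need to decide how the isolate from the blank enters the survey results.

The usual approach is to call a match to the control strain contamination, which is unsafe when the material comes from a patient, food or the environment. Descendants of ATCC 14028 circulate outside laboratories and can have the same core genome as laboratory stocks. Such isolates must be judged from handling history, accessory genes and epidemiology.

This isolate, however, grew in sterilised broth that received no sample. There was no field material to bring in a circulating descendant, and the matching strain was being handled in the same batch. The usual reading is right, and we will proceed as follows.

1. We will record the isolate as cross-contamination from the positive control and exclude it from the prevalence estimate.
2. We will invalidate the batch because its blank failed.
3. We will clean the work area, replace opened reagents and review the transfers.
4. We will retest retained basil with a new blank, handling the positive control separately and last.

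This isolate needs no supplier traceback or further genomic analysis.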